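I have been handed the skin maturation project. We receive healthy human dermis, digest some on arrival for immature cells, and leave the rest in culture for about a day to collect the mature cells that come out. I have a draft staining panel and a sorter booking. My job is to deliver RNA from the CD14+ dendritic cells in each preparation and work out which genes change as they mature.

Will my two tubes hold the same kind of cell? Enzymes release cells whether or not they can travel, but the medium only collects travellers. Even without autofluorescent cells, my digest's CD14 gate will include CD1c− macrophages, which have little CCR7 and stay put. The CD14+ emigrants will be essentially CD1c+ dendritic cells. I would end up calling missing macrophage transcripts downregulated.

So I need CD14+CD1c+ cells in both tubes. I'll take live CD45+HLA-DR+CD3−CD19− singlets, drop autofluorescent and XCR1+ events, and plot CD14 against CD1c. Dumping CD1c to remove cDC2 would throw away my target, and requiring CD14 excludes them anyway. Each preparation gets its own fluorescence-minus-one controls, and I'll keep dim positives because CD1c slips in culture.

Double positives are scarce, so I should pilot the yield. I'll also save the digest's CD14+CD1c− cells to help me recognise contamination.

Not every lab sees this split. I'll digest the spent dermis to see whether the macrophages really stayed, and culture each sorted subset for 24 hours to check that the negatives don't gain CD1c.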